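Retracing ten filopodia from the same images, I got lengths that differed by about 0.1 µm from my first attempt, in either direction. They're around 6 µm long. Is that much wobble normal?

Yes, that's normal, and it's good repeatability. A difference of 0.1 µm on a 6 µm filopodium is under 2%, and amounts to about one or two pixels in a typical high-magnification image. It's also below the roughly 0.2 to 0.25 µm resolution of a conventional light microscope, so you couldn't expect to place the tip and base much more consistently.

Because the differences go in both directions, there's no sign that your criteria drifted between attempts. Random error of this size largely averages out, and it will usually be far smaller than the real variation between filopodia and between cells. There's no need to retrace the rest or measure everything twice.

As you carry on, a few habits will keep the measurements this consistent:

1. Use one rule for the base, such as the point where the shaft meets the line of the neighbouring cell edge. This is usually the most ambiguous part of the trace.
2. Keep the zoom and display contrast consistent, because faint tips look longer when you brighten the image.
3. Trace with the filenames coded if you're comparing conditions. Repeatability doesn't protect against a small, consistent preference for the expected result.
4. Save the traces, for example in Fiji's ROI Manager, so you can check or remeasure them without drawing them again.

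Keep these ten pairs of measurements, too. You can state in your methods that repeat tracings of ten filopodia agreed to about 0.1 µm, and the same images make a handy practice set if someone else joins in the scoring. Reporting individual lengths to one decimal place is about right.

Any spare effort is best spent on more cells and independent experiments, since those will set the uncertainty in your final result.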